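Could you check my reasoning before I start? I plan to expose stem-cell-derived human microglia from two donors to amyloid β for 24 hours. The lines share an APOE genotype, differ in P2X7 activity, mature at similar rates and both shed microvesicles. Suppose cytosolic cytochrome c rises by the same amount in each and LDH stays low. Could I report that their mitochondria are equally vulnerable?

What gives me pause is that you would infer equal traffic from equal occupancy. If arrivals and departures change together, a compartment can look just the same. Mice whose macrophages move poorly can still accumulate normal numbers in an inflamed abdomen, possibly because slow exit offsets slow entry.

For you, entry is mitochondrial release and exit could be vesicle shedding. The donor with more active P2X7 might have more of both, and you would miss a real difference.

I wouldn't report equivalence yet. Amyloid-treated microglial lines appear to export cytochrome c in microvesicles, with loading dependent on P2X7, which can flatten or reverse cytosolic comparisons. Whether your cells do so needs testing, and LDH cannot tell you. Save all the medium, clear it at 800 × g for 10 minutes, then spin at 10,000 × g for about 30. Blot that pellet for cytochrome c, and for mitochondrial markers to detect contamination. Then compare donors by percentage loss of COX IV-normalised mitochondrial cytochrome c, each against its own untreated wells.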